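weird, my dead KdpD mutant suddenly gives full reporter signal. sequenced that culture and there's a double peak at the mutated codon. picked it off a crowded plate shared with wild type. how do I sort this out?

You almost certainly picked some wild-type cells along with the mutant. That explains both the double peak and the signal, so set aside the data from that culture and get a clean clone.

1. Go back to a sequence-verified stock or plasmid prep made before the shared plate, if you have one. Otherwise, streak the mixed culture for well-separated colonies on its own selective plate. Use potassium-rich medium, such as KML, so that working Kdp offers no growth advantage.

2. Pick six to eight colonies and sequence across the codon. Pick more if the mutant peak was the smaller one. Restreak a clean mutant once more, verify the whole gene, and freeze it.

3. Repeat the assay with two or three clean clones alongside wild type and your empty vector or deletion control, at both low and high potassium. Use the same cultures for sequencing and the assay. I'd expect the mutant to be dead again.

If well-isolated colonies still give a double peak, each cell probably carries both alleles. For plasmid-borne kdpD, retransform a very dilute miniprep into the deletion strain and screen again, since restreaking separates mixed plasmids poorly. If you sequenced a PCR product, also check that the host really lacks chromosomal kdpD, because your primers could amplify both copies. If every colony comes back wild type, retransforming the original construct or remaking the mutation will be quicker than hunting for survivors.

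I'd only chase reversion or suppressors if the signal returns in a verified clone. In that case, resequence it and move the mutant allele into a fresh reporter strain to see whether the activity follows the allele or the host.

Check any glycerol stocks or minipreps made from that pick too, since they're probably mixed. And don't take the peak heights as a guide to how much wild type was in the assay, because it can outgrow the mutant in low potassium.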